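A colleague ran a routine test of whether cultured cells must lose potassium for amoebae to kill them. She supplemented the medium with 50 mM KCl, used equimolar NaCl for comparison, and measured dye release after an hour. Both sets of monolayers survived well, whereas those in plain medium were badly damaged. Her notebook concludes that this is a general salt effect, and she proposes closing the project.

Closing it would be premature. NaCl alone can prevent most amoebic killing at that concentration, so KCl could be several times more potent and still look identical. She should dilute KCl, NaCl and choline chloride twofold from 50 down to about 1.5 mM added, alongside potassium sulfate at half those molarities. After subtracting salt-matched background, she should fit each half-inhibitory concentration against added cation. If both potassium salts give similar values, reliably below those of the controls, protection is potassium-selective, however closely the curves meet at the highest dose.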